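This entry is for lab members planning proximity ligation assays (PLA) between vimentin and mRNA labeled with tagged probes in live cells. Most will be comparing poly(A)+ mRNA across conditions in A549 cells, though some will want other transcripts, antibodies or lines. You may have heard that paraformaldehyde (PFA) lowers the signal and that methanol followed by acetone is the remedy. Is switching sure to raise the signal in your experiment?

Yes, for live-probed poly(A)+ mRNA in A549 cells with the monoclonal vimentin antibody for which the advantage is established. There, methanol and acetone give more signal than 1% PFA and Triton X-100, whether the PFA is made in PBS or BRB80. With a different transcript, antibody or line, a gain is a reasonable expectation rather than a promise, and the solvents remain the first thing to try.

1. Decide whether you need a pilot. You do if you work with soluble proteins, hybridize after fixation, or would be giving up a settled protocol such as 4% PFA. Run PLA with controls on matched coverslips using methanol then acetone, your usual PFA then Triton, and PFA then acetone. Adopt the smallest change that raises signal with clean controls and unchanged probe volume. If none does, stay with PFA.
2. Assess fixation by the PLA itself. Vimentin staining and probe volume can match even when puncta counts differ.
3. Give cells 15 minutes in growth medium so that they recover from probe delivery.
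4. Fix with methanol for 10 minutes and permeabilize with acetone for 2 minutes, conventionally at −20 °C. This is the step that brings the gain.
5. Run PLA with antibodies to vimentin and the tag. Diluting each 1:1000 is one workable choice.
6. Divide puncta by probe volume over whole-cell stacks, since cells contain different amounts of probe.
7. Include untagged probes and a depolymerization control, such as 6 mM acrylamide for 4 hours. Near absence of puncta in both shows that the signal needs the tag and intact filaments.
8. Report relative values, as the added puncta could be either contacts that PFA misses or RNA that the solvents have brought down onto filaments.

Unless step 1 directs you otherwise, use methanol and acetone throughout each comparison.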